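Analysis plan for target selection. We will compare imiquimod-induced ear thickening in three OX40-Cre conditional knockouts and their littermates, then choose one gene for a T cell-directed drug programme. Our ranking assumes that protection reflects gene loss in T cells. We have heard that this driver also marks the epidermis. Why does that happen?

The knock-in does recombine a Rosa26 reporter in healthy epidermis and follicles, but whether skin normally makes OX40, if only fleetingly, or the insertion switches Cre on out of place remains unsettled. Either could cost keratinocytes our genes and distort the ranking. For each line, we will therefore measure deleted and intact alleles by quantitative PCR in sorted keratinocytes, T cells and B cells from healthy mutants and littermates, with B cells flagging germline events. Any line with keratinocyte deletion will stay unranked while we try transferring its marrow into irradiated Cre-negative recipients.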